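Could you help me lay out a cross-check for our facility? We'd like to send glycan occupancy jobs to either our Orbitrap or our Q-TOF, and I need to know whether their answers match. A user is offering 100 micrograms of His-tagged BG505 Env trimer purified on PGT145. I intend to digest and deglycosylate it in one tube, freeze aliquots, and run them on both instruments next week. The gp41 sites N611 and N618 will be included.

The donated protein will do the job. N611 and N618 are among the few sites where PGT145-purified BG505 shows higher occupancy than trimer prepared by tag capture and size exclusion, so a claim about everything the cells secrete would call for both preparations. Your instruments, though, will be sampling the same tube. Whatever the purification contributes, it contributes equally to both, and you only need to know whether they return the same answer.

Decide beforehand how large a difference your users can tolerate. Thaw the aliquots in the same way and make at least three injections on each instrument, with blanks between them and the chromatography matched as closely as you can. Quantify the same peptides under the same processing rules. At each site, compare the difference between instrument means with the injection scatter and your acceptance limit, and investigate any site that fails.

Name the purification in the sample description, keep both gp41 sites in the comparison, and book the runs with this one preparation.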